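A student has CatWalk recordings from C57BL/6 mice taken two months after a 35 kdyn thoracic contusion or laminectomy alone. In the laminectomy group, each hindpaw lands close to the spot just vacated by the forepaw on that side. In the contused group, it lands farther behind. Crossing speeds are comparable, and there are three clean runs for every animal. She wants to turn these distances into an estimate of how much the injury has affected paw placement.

A hasty estimate would understate the impairment if the controls already misplaced their paws, as healthy A/J mice do. To see why, write the observed distance as strain baseline + injury effect + noise. Subtracting group means cancels the baseline. However, when placement starts out poor, injury may add little, and paw-support patterns become the better readout.

These C57BL/6 controls place their paws accurately, so that masking is absent. Average each animal's runs, calculate mean injured print position minus mean sham print position, and apply the usual two-sided test.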